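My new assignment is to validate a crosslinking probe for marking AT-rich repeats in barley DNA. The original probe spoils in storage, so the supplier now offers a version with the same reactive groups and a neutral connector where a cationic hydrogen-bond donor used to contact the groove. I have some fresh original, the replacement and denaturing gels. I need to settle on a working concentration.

That lost donor touched the groove. It may have both anchored the probe at AT sites and barred GC sites, so the replacement could favor GC outright. Raising the concentration would then mark the wrong DNA.

Such switching is not well established, so I will test both probes on matched duplexes with zero, one or two central GC pairs. Using one buffer and subsaturating doses, I will rank each probe's crosslinked share of lane signal. I will optimize concentration only once their orders and mapped attachment sites agree.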